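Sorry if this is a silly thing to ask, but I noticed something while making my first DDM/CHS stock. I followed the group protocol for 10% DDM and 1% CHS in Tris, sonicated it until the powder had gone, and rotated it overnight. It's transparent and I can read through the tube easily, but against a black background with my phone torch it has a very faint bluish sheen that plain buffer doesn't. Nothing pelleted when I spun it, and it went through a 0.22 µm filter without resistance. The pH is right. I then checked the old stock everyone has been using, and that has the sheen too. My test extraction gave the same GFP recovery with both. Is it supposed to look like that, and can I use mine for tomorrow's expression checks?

Yes, it's supposed to look like that, and you can use yours tomorrow. A 10% DDM/1% CHS stock is packed with mixed micelles, which scatter a little light. They scatter blue more strongly than red, so a torch against a black background reveals a faint sheen that plain buffer lacks.

You've also already done the checks that matter. The stock is transparent, nothing pellets, it filters easily, and it extracts as well as the one everyone uses, so there's no need for more sonication or testing.

Keep tomorrow's portion at 4 °C and freeze the rest in aliquots at −20 °C, or as your group protocol specifies. Mix by gentle inversion before use, since foam makes accurate pipetting awkward.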